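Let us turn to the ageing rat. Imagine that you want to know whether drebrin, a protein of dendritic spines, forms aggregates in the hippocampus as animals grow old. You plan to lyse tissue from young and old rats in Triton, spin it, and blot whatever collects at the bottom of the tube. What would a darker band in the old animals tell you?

Drebrin binds actin, and gently washed rodent brain pellets contain actin as well as aggregates. Your band could mean either. Consider another actin binder, TRIOBP-1. In some human cortex, schizophrenia and depression patients show about half the control signal in mild pellets, yet are positive far more often in stringent ones. Whether drebrin behaves similarly is an open question. So add dense sucrose, high salt with DNase, and 0.5% sarkosyl washes. Confirm that actin disappears while a known aggregate stays, and compare your rats using that pellet.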